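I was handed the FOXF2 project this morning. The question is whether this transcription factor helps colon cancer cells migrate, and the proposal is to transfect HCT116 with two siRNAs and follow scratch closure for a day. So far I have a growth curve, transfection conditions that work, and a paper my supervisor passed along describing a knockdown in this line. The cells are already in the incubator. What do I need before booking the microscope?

I need evidence that there is FOXF2 to remove, which a published knockdown doesn't guarantee. I'll download untreated HCT116 samples from several unrelated RNA-seq studies, since nobody selected those for a FOXF2 result. For each, I'll calculate parts per million as 1,000,000 × FOXF2 / protein-coding total. If that stays below roughly one while the modestly expressed housekeeping gene TBP is well detected, siRNA would probably give nothing or an off-target effect, and I'll choose another line. Stocks differ, so the booking waits until raw qPCR Ct values show clear expression in ours.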